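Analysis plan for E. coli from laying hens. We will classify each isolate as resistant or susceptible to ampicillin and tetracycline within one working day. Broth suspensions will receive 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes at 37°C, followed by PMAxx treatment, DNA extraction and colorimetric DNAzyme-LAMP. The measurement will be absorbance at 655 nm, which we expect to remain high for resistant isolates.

Readings will be eligible for analysis only when ampicillin samples receive 25 µM PMAxx alone and tetracycline samples receive it with 1× enhancer. A uniform treatment would distort one set of calls, since enhancer makes ampicillin-resistant cells appear susceptible and its absence makes tetracycline-susceptible cells appear resistant.

Each run will contain known resistant and susceptible strains exposed to each antibiotic, together with live, heat-killed and no-template controls. The exposed strains are essential because the drug-free controls can pass under the wrong dye treatment.

Signal-to-noise will be calculated as (sample − blank)/(no-template control − blank). The cutoff will be the no-template mean plus two standard deviations, expressed on that same scale. Exposed samples above it will be classed as resistant, and the remainder as susceptible.

Any control failure will make the affected results indeterminate, prompting a repeat and confirmation by broth microdilution. Even valid runs may differ from earlier microdilution on about one call in eight, sometimes by missing resistance, so all rapid classifications will be reported as presumptive.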